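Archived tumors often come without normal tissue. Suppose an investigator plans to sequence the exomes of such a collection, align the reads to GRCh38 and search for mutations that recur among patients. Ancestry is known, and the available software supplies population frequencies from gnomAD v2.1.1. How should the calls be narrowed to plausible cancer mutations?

A frequency filter removes only what its reference lists. On GRCh38, an older gnomAD annotation can omit very common alleles, which then pass even a 5% cutoff and resemble recurrent mutations. Absence from a database should never be taken for rarity.

Begin by normalizing the variants and annotating them with gnomAD v4.0 or later, leaving missing values as missing. Filter any allele above 5% in the matching ancestry in at least one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel. This is a sensible default, although better overall accuracy has not been established. The additional removals need not be germline, so label and retain them, and protect known somatic hotspots.

Next, look up highly recurrent survivors and check the shortlist against a second local panel at the same cutoff. Run comparable normals through the pipeline, and flag candidates for which more than half the carriers have a variant allele fraction of 40–60%. Report these as possibly germline unless matched normals can settle their origin.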